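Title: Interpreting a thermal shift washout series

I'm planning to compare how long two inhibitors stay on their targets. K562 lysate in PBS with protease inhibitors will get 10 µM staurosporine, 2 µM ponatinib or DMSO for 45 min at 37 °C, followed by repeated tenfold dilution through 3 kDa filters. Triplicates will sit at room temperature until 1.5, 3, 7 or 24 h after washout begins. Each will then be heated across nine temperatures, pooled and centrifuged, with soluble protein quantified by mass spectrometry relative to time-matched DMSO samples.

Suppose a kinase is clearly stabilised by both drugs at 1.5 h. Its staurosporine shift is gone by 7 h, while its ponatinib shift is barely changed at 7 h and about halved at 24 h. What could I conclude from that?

Your lysate sits at room temperature for up to a day, so a fading shift could in principle reflect a deteriorating kinase. To explain the staurosporine result, though, the kinase would have to be largely degraded or unable to show stabilisation by 7 h. The ponatinib samples contain the same kinase, aged for the same time, and retain almost their full shift. Protease inhibitors also limit degradation, and the time-matched DMSO samples account for background loss. Ageing might contribute a little to the change at 24 h, but it is not a credible explanation for the contrast at 7 h.

You can conclude that ponatinib stays engaged with this kinase considerably longer after washout, consistent with slower dissociation. Detectable staurosporine engagement is lost between 1.5 and 7 h, whereas ponatinib engagement is largely intact at 7 h and still evident at 24 h. Report this as a ranking of persistence in lysate, since a thermal shift is not strictly proportional to occupancy and its halving time is not an exact dissociation half-life.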